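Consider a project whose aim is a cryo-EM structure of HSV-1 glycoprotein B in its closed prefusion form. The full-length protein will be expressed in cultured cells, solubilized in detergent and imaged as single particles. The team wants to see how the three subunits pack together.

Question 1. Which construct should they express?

They should use wild type and omit the central-helix prolines H516P and N511P. Roughly three-quarters or more of wild-type trimers are closed already.

Question 2. What is wrong with adding a customary prefusion stabilizer?

Either proline locks the trimer in an open, primed shape, so the map would miss the packing they set out to see.

Question 3. What if they need a homogeneous sample?

They should introduce the S392C/A527C disulfide alone, accepting a local distortion of the residue 392 loop. For native packing, they should stay with wild type and refine its closed class.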